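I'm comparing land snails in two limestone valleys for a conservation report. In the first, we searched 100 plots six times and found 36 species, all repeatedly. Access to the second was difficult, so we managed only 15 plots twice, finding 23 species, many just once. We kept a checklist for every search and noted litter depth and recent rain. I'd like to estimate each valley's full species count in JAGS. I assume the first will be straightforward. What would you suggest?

Your first valley is actually the likelier to give alarming convergence diagnostics. The second may converge nicely on a poor estimate.

1. Fit each valley with a data-augmented occupancy model. Add all-zero species, give every species an inclusion indicator w, and model plot presence as Bernoulli(wψ), with detection probability p when present. Richness N is the sum of w.

2. Put Beta(0.001, 1) on inclusion probability, and normal priors with a standard deviation near 2.25 on logit-scale community means. Very wide normals with uniform inclusion produce huge upper limits more often.

3. Establish completeness, because it governs how you read everything else. For S plots and J searches, average [1 − ψ(1 − (1 − p)^J)]^S over a pilot fit's community distributions to get the share missed.

4. Where that share is almost zero, probably in your first valley, indicators can mix so slowly that R-hat for N passes 1.5 or becomes infinite. More iterations may not fix it. Judge hyperparameters on their own diagnostics and look at N in every chain. Use different initial indicators, since chains stranded at 36 can resemble certainty. State any persistent sticking beside the estimate. Other samplers, parameterizations or priors may behave differently.

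5. Where the share exceeds roughly 15–20%, probably in your second valley, expect a wide and often inflated estimate despite convergence. Say that snails may remain unfound, and avoid ranking the valleys on that number.

6. Add candidates until under 1% of draws fall in the top tenth of the range from the smallest sampled N to the ceiling. Alternatively, cap N at the known regional snail fauna.

7. Refit with other priors, and with and without litter depth and rain. Omitting relevant predictors can yield confident underestimates. Examine the low end of fitted detectability too, as too much weight there inflates N and too little deflates it. No check can exclude a group of virtually unfindable snails.

If valley totals prove unnecessary, a fixed species list should run considerably faster.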